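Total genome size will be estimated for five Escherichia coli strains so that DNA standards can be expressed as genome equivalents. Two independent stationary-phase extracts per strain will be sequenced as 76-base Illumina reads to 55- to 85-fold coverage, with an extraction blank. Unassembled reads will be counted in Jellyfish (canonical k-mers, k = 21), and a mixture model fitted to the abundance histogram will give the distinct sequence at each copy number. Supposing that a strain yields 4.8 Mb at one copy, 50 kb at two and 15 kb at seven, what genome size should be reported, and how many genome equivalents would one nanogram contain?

I need the total length of DNA per genome, so each class of distinct sequence must be weighted by its copy number. That gives 4.8 Mb, plus 2 × 50 kb, plus 7 × 15 kb, or 5.005 Mb. Canonical counting merges the two strands, so I have no further factor of two to apply.

I wonder first whether choosing k = 21 sets the answer. A longer k would move some slightly diverged repeats into the single-copy class. But a sequence counted once at two copies then becomes two sequences counted at one copy, and the weighted total is conserved. Chance matches are negligible with about two trillion possible canonical 21-mers, and would be weighted correctly anyway. The choice changes the repeat breakdown much more than the size.

Then I ask whether abundance relative to the single-copy peak really represents copies per genome. In growing cells, sequence near the origin is overrepresented, and that would not cancel across the chromosome. Stationary-phase extracts should largely remove the gradient. A multicopy plasmid could also sit in the seven-copy class and extract with a different efficiency from the chromosome, although the seven rRNA operons and insertion sequences are natural contributors there. That whole class is only about 2% of the total, so even a misassignment would barely affect the standard. If the standards come from these extracts, any plasmid also contributes to their measured mass and belongs in the conversion.

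I would report about 5.0 Mb. At roughly 650 g/mol per base pair, one genome is about 3.25 × 10^9 g/mol, or 5.4 fg. One nanogram of double-stranded DNA therefore contains about 1.85 × 10^5 genome equivalents, or roughly 185,000.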